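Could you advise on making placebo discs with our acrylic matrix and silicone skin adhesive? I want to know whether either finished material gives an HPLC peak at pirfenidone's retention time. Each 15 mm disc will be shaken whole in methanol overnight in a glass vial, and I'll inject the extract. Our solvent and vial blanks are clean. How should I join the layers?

Background from the solvent or vials would be most people's first concern, but your blanks cover that. Shaking a layered object in liquid can undo a weak attachment, which misleads whenever the result depends on things staying in place. Hydrogel microneedles that lift out of skin under a liquid reservoir, for example, make a drug seem unable to penetrate. Likewise, laminated silicone can be left behind when a patch is removed, so for wear we cure it on the well-dried matrix.

Your layers may well separate, but both remain in the methanol, where either can still reveal an interfering peak. Just cure the silicone separately, roll it onto the dried acrylic, punch your discs and extract them as planned.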